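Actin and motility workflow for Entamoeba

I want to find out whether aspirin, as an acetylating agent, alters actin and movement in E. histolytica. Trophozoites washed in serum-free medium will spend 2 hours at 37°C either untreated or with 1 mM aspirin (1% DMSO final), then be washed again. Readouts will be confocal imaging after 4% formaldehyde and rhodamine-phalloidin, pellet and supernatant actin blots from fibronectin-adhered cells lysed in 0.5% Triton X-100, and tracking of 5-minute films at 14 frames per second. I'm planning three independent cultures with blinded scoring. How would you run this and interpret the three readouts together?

Your treated cells receive DMSO as well as aspirin, so I first considered whether the solvent could alter actin. It can, but pronounced effects generally need several percent. At 1% for two hours, followed by washing, I'd expect a small and largely reversible contribution, unlikely to explain a clear phenotype. Matching the DMSO in your control settles that cheaply.

The other question is whether an effect would reflect acetylation, since aspirin also yields salicylate. Spontaneous hydrolysis should leave most of the aspirin intact over two hours near neutral pH, so the cells will see the acetylating agent. Your readouts don't measure acetylation, however, and a 1 mM salicylate arm would help if you want to claim that mechanism.

I'd run it essentially as planned, with fresh aspirin, matched solvent and pH, and filled, capped tubes to limit oxygen exposure. Check viability after washing and keep the delay to each readout constant. Fix warm and image with identical settings. For the blots, record how many cells adhere and load equivalent proportions of pellet and supernatant, reporting pellet actin as a fraction of the total. Film at 37°C and calculate speeds over intervals of roughly one to two seconds, so that centroid jitter doesn't inflate them.

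Read phalloidin as showing where filaments are, the Triton pellet as showing how much actin is cytoskeleton-associated, and tracking as showing the functional outcome. Weaker staining, a smaller pellet fraction and slower movement would indicate filament loss. Brighter or clumped staining with more pellet actin and slower movement would suggest stabilisation or impaired turnover. Altered structures with an unchanged pellet fraction would suggest reorganisation, while slowing alone would point towards adhesion, myosin or dynamics that fixed samples miss. Agreement across the three would support the conclusion that aspirin alters actin organisation and motility.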